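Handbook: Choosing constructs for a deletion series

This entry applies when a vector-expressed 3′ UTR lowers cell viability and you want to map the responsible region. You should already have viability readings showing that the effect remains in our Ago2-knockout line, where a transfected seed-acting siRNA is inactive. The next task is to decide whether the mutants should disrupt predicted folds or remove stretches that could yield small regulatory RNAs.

The usual approach is to dismiss RNA interference (RNAi) and order only structural mutants. Its flaw is that Ago2 loss can abolish a transfected siRNA's effect while expressed shRNAs keep working. Other Argonautes can repress through seeds, since slicing is unnecessary. Complete these steps before ordering, giving priority to the first two.

1. **Build controls that are delivered like the UTR.** Express at least two established seed-acting shRNAs and a scrambled hairpin with comparable vectors, selection and timing. Measure expression and normalize to the appropriate negative control within each genotype, so poor expression or slow growth cannot mimic rescue. Reports from other labs are mixed, and this checks how our line behaves.

2. **Score the hairpins before the UTR.** If they lose activity and the UTR retains it, the evidence is against RNAi, and structural mutants are reasonable. If they remain active or are missing, record "Ago2 is not required in this line; RNAi remains possible." Persistence does not establish RNAi either.

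3. **Remove Ago1 and Ago3 too if the hairpins persist.** Rerun the controls and measure Ago4, because it can increase and might sustain silencing. Do not substitute Drosha or Dicer knockouts. Fragments can still load there, and seed effects may strengthen, probably through reduced miRNA competition.

4. **Test a second line.** The same transcript can need Ago2 in one background and not another.

5. **Sequence Argonaute-bound small RNAs.** Use the TNRC6-derived T6B peptide, which captures all four proteins, and include empty-vector cells as a baseline. Calculate the fraction of all reads that are UTR-derived and 18–25 nucleotides long. List their seeds, positions 2–7, and transfect abundant species as siRNAs to identify stretches worth deleting.

6. **Compare enriched and depleted endogenous RNAs if seed-toxicity scores are available.** This wider pool may track the mutants' effects better than UTR-derived seeds do, although the evidence is only correlative.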